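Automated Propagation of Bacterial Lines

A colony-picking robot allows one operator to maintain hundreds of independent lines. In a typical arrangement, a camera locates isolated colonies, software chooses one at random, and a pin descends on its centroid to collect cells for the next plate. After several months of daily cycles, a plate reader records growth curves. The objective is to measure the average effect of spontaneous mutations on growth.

Each curve comes from a lineage drawn repeatedly from colony centers, where starvation is thought to favor endurance. The pin therefore imposes selection, tending to produce slower, more stress-tolerant lines and overstating the loss of growth. Aiming at the perimeter understates it. Instead, harvest the entire randomly chosen colony at a fixed age, by hand if necessary. Disperse it completely in 1 mL of sterile phosphate-buffered saline and have the robot promptly plate a dilution. The bias on any given instrument is uncertain, but parallel pinned and resuspended lines can reveal it.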